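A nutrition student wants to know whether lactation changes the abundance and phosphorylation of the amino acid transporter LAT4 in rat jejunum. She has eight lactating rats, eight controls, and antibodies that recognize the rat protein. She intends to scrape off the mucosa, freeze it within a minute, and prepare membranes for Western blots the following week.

**1. Which choice most endangers her measurement?**

Scraping does. It probably tears cells open amid mucus and digestive enzymes, so LAT4 can become too degraded to blot despite prompt freezing.

**2. What should replace it?**

She should clean and detach the villi before breaking any cells, working at 0–4°C in PBS without calcium or magnesium. She opens the gut, wipes off mucus, and shakes 1–2 cm pieces through three 20 mL washes. After 30 minutes of slow rotation in PBS with 2 mM EDTA, she replaces the liquid with PBS and inverts five times gently, then 15 times vigorously in fresh PBS. She pellets the villus-containing fractions at about 400 × g for five minutes, rinses them, and only then lyses them. Protease and phosphatase inhibitors go in at collection and lysis.

**3. Will the delay erase the phosphorylation differences?**

Changes remain detectable in mouse villi, although some drift is possible. Because rats may behave differently, she should first try spare tissue, looking for a strong full-length band with few smaller fragments.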